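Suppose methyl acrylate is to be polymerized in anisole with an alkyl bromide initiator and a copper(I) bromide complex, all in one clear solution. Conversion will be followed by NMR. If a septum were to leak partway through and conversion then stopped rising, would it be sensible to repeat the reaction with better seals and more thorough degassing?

Start from what sets the conversion. Monomer disappears at the rate kp[M][R], where kp is the propagation constant, [M] is the monomer concentration and [R] is the radical concentration. Radicals come from dormant chains, RBr, through an equilibrium with constant K:

[R] = K[RBr][Cu(I)]/[Cu(II)].

The slope of ln([M]₀/[M]) against time is therefore proportional to the ratio of copper(I) to copper(II). Oxygen oxidizes the first to the second and also traps radicals, so a leak drives that slope toward zero.

Blaming air can mislead when this monomer is grafted onto dried, mercerized citrus cellulose with ferrous iron and persulfate. There, stirring the fiber in water for 24 h lifts the mass gain from about 2% to over 80%. With soaked fiber, distilled monomer and a condenser, degassing adds nothing.

This reaction, however, is a single solution with no fiber to soak, and its rate depends directly on an air-sensitive catalyst. Replace the septum, give a new mixture three freeze–pump–thaw cycles, and repeat the polymerization with fresh copper(I) under nitrogen.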